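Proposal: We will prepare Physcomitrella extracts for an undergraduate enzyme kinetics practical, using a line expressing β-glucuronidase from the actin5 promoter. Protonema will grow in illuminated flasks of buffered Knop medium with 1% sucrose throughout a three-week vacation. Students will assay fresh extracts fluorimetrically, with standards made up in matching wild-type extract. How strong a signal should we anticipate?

Review: Quenching by plant pigments is the obvious objection, but your matched standards account for it.

I am less comfortable with a long, unattended incubation in enriched medium, on the assumption that well-fed cells keep accumulating product. The amount present reflects both synthesis and removal, and a nutrient can shift either, so waiting longer can give less. Here the enrichment is sucrose. In lit actin5 cultures, 1% can take the product to nothing within about eighteen days, by an unknown route. The evidence covers only one protein, but I would anticipate weak signals, possibly too weak for students to fit any curve.

Please remove the sugar. Without it, product per gram can roughly double between the first week and the third, whereas even glucose sacrifices most of it for no worthwhile growth. Inoculate about 100 mg dry weight per litre into Knop with microelements and 1 g/L MES, pH 5.5. For more activity, test 10 µM 1-naphthaleneacetic acid against untreated cultures: auxin shares sugar's ability to induce caulonema but has the opposite effect on product. Rehearse in triplicate for the whole three weeks before fixing the class dilution.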